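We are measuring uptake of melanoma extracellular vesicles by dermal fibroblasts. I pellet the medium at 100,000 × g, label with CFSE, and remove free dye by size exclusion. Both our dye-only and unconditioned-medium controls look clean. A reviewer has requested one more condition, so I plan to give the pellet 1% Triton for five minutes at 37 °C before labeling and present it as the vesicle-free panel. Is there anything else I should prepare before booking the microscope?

Confirm that the treatment actually clears the labeled particles before describing that panel as vesicle-free. Run particle counts, fluorescence measurements, and electron microscopy on matched eluates with and without Triton. Be ready for little or no dimming of the fibroblasts, since unlysed vesicles and cell-derived protein aggregates can both carry CFSE through the column despite your clean controls. If you see bilayers, test longer lysis in more volume. Fluorescent particles without them favor further purification. Evidence on the cause is limited, and persistent puncta would leave vesicle uptake neither demonstrated nor disproved.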